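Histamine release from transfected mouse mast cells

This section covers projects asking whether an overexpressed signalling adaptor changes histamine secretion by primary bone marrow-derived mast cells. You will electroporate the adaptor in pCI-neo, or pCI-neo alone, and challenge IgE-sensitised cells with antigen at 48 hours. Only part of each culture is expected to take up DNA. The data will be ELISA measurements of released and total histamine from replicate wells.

Begin with a pilot of brief G418 selection, because pooled release from a partly transfected culture can conceal a real effect. In RBL-2H3 cells, a day of treatment lifts expressers from around half to around 90% and can bring such effects out. Neither benefit is established in primary mast cells.

1. Check both plasmid maps for the mammalian resistance cassette. Without it, the drug kills transfectants too.
2. Prepare at least double your normal cell number, as survivor yield is uncertain.
3. Split each transfection into two dishes, so that treated and untreated cells each have a matching control.
4. **At 24 hours, add 0.6 mg/ml G418 to one adaptor dish and one vector dish.** This borrows the RBL-2H3 conditions as a starting point.
5. At 48 hours, count live cells and determine the fraction expressing the construct to judge enrichment.
6. Assay equal live numbers in replicate, including unstimulated wells to detect leakage.
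7. If enrichment is weak, titrate the drug or improve electroporation, since a negative result is not yet trustworthy.
8. Work without selection if untreated cells show the effect clearly. If only treated cells do, make selection routine.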